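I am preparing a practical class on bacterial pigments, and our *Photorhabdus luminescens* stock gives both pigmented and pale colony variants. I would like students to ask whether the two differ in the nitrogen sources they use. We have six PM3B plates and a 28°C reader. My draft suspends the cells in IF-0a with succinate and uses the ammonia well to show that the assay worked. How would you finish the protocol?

First, swap the IF-0a for M9 salts made without ammonium. The commercial fluid reportedly inhibits *Photorhabdus* respiration and growth, so your variants could look alike merely because both plates stay faint. Also abandon ammonia as the positive control, because tested strains do not use inorganic nitrogen. Use glutamine against the nitrogen-free well.

Your sterile base should contain 8.5 mM NaCl, 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8. Add 1× Dye Mix A, and replace succinate with 20 mM D-mannose. Carbon plates would take 0.05% w/v Casamino Acids instead, but here that would mask the test nitrogen.

Adjust each variant, taken from 48-hour LB agar, to 85% transmittance and dilute it 1:100. Fill three plates apiece at 100 µL per well, and record every 15 minutes for two days.

Few strains support this advice, so rehearse with each variant in both fluids, supplying mannose plus Casamino Acids and matching dye and density. Fainter color in IF-0a indicates inhibition.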